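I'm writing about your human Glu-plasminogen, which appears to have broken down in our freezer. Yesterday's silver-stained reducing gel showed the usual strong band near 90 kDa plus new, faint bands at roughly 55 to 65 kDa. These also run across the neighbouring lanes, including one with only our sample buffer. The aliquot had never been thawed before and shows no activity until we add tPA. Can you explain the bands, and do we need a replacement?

The bands are almost certainly keratin, and nothing here suggests that you need a replacement. Skin keratins run at about 55 to 65 kDa and show up readily with silver. Their presence in the buffer-only lane points to the gel reagents or handling, while the strong 90 kDa band and activity only after adding tPA are what you would expect of intact plasminogen.

The likeliest source is the sample buffer, particularly its DTT or mercaptoethanol, so make it again with fresh reducing agent. The next candidates are the running buffer, tank and plates. Rinse the equipment well, replace the buffer, and use clean gloves and newly opened tubes and tips.

To confirm, run old and fresh sample buffer alone, leave one lane empty, and load 100 to 200 ng of plasminogen in fresh buffer a few lanes away. Bands only with the old buffer identify the source, whereas bands crossing the empty lane implicate the gel, tank or running buffer. If they persist, try a precast gel with 2 µg of protein and Coomassie, which rarely detects trace keratin.

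You can carry on using the plasminogen, stored in single-use aliquots at the datasheet temperature. If you ever see fragments confined to its lane, or activity without an activator, send us the gel image and lot number.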